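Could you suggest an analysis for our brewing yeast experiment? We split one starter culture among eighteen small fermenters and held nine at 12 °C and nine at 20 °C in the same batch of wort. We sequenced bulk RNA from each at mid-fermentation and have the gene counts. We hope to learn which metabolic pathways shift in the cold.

Clonal fermenters may vary so little that signal-to-noise scores rise with read count, making sample-permuting GSEA report false pathways despite your nine replicates. Start by estimating dispersion in edgeR, treating 0.01 or less as a red flag. Then calculate (μ1 − μ2)/(σ1 + σ2) from normalized counts and boxplot it by abundance, 1,000 genes per box. If the boxes keep fanning out beyond a few dozen reads, use unweighted preranked GSEA on all expressed genes, permuting gene sets. Verify the main hits with camera, since co-regulated genes inflate preranked significance.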